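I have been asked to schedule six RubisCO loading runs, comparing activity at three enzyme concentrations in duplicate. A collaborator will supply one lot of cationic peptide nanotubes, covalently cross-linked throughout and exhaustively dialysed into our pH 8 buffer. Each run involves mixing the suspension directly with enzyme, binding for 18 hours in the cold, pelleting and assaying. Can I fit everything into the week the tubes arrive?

Using a self-assembled material straight from the bottle makes me ask what else is in the liquid. Such suspensions often carry unincorporated subunits, which needn't be as gentle as the structure itself. Cationic dipeptide monomers inhibit RubisCO even though their tubes don't, so starting from powder I would allow three days for assembly, plus a spin to remove monomer, before adding enzyme.

That problem requires free peptide, though. Dialysis will have taken out the loose molecules, and the cross-links keep the tubes from shedding more. There is nothing for a waiting period or preliminary spin to accomplish.

A week is ample. I will set up all three concentrations on the first afternoon and assay them the next day, then repeat on days three and four, using the suspension as supplied.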